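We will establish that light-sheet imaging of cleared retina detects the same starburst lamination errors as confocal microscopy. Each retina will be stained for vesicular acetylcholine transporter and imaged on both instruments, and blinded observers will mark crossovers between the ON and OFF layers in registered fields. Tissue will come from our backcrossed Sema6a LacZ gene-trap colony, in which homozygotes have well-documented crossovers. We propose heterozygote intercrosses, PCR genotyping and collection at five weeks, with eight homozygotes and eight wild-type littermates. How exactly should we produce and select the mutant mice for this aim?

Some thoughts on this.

The comparison here is between two instruments viewing the same retina, so the mutants mainly need to supply plenty of real crossovers. Could backcrossing have weakened the phenotype? Background can modify guidance defects, but crossovers are well documented in these homozygotes, and starburst lamination is established well before five weeks. Flanking DNA from the original stem cell line will travel with the trap and distinguish mutants from littermates. That could matter for attributing the defect to Sema6a, but it cannot make two microscopes disagree about one field. The LacZ reporter should not interfere with transporter staining either.

Genotyping deserves more thought. A PCR for LacZ alone identifies carriers without separating one copy from two, and about two thirds of carriers will be heterozygotes, which I would expect to look largely normal. The assay therefore has to resolve zygosity, as an established colony's assay probably does.

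Should I also select mutants by how disrupted they look? Choosing retinas with striking confocal crossovers would favor easy examples and could flatter the agreement, so genotype alone should decide. At one homozygote in four, 32 pups give eight on average, while about 48 provide a reasonable margin.

I am fairly confident the plan works as proposed. Intercross heterozygotes, genotype with a PCR that distinguishes all three genotypes, and take the first eight homozygotes across several litters, each with a wild-type littermate, of the same sex where possible. Collect at five weeks and code the retinas for blinded scoring.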